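At a glance, I would have read falling fluorescence in a tissue-matrix gel as meaning that no crosslinks were forming. But the matrix has its own glow, which fades when peroxidase and peroxide are added, possibly through oxidation, and can conceal the glow of new crosslinks. What I take from this is that a sample's own contribution needn't hold still.

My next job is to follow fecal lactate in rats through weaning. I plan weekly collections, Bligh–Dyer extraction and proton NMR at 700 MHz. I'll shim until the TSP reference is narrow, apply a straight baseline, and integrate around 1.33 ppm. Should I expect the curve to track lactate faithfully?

I too would be reading changes in a total as changes in one component, which fails whenever the remainder moves. Lactate is my crosslink signal, and the rest of the extract is my matrix. Mine would differ between collections instead of fading during a reaction, so I have no dip at which to set zero. I should expect values that may run high by a different amount each week, inventing a trend or hiding one.

Bligh–Dyer extraction can leave broad fecal background across 1–5 ppm, and neither sharp lines nor my straight baseline excludes it. I'll put matched fecal-water aliquots from each age through 3 kDa filters, rinsed ten times. Then I'll subtract a moving local minimum from the unfiltered spectra, trying widths around 175 Hz each way. Whichever best matches the filtered baselines gets applied to every week before I integrate.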